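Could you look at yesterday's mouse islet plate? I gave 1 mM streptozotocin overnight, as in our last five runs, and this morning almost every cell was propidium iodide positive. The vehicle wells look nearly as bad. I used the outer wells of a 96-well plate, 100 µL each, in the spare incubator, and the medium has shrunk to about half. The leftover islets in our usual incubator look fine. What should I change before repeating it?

Evaporation is the likeliest culprit. Losing half the volume roughly doubles the osmolality, enough to kill islets with or without streptozotocin. Go back to your usual incubator, use only inner wells with 200 µL each, and fill the surrounding wells with sterile PBS. Keep the dose at 1 mM, since this plate tells you nothing about it.

The spare incubator probably has a dry water pan or leaking door seal. Before using it again, check both, and verify temperature and CO2 independently.

Your leftover islets should do for the repeat. Include untreated wells alongside vehicle. If only the vehicle wells die, remake the vehicle and check the final medium pH, particularly if you use citrate. If both die despite holding their volume, try fresh medium and gentler handling.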